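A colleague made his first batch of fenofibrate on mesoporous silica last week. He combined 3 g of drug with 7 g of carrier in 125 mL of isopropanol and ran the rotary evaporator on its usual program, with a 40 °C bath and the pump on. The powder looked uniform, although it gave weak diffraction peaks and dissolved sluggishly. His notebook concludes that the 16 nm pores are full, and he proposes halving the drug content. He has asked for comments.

The conclusion is premature, since pores of this size can hold about 30% fenofibrate in essentially amorphous form. The first thing to change is the temperature of evaporation. A cool solution probably saturates while much of the drug is still outside the silica, so crystals can appear even with room to spare. Hot solvent should keep it dissolved for longer, although that explanation is inferred.

He should repeat the batch with the same masses, the pump off and the apparatus vented. Ethyl acetate is preferable to isopropanol, which tends to leave more crystals, but swapping solvents alone is likely to help less. He should boil it away at 77 °C and about 50 rpm. Once the visible liquid has gone, he can apply a vacuum below 10 mbar for half an hour and test for residual solvent. Pumping earlier lowers the boiling point, however hot the bath.

Both powders then need two hours of non-sink dissolution, plus calorimetry and diffraction before and after storage. Cutting the loading makes sense only if the hot batch also falls short.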